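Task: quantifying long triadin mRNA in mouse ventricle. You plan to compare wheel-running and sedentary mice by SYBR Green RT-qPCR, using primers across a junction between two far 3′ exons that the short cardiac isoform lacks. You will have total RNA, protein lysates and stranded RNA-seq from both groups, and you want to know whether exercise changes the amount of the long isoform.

**Problem.** Expect this assay to overestimate the long mRNA, by an unknown amount. In mouse heart, a separate sense RNA starts beside the promoter of Trdn-as, an antisense lncRNA inside the gene, and splices onto the long isoform's 3′ exons. It has no open reading frame, but it gives the same amplicon. Melt curves, product sequencing and strand-specific reverse transcription cannot tell the two apart.

**Action.** Map the short isoform's last exon, and locate the antisense promoter from open chromatin, H3K4me3 and H3K27ac. In both groups' stranded reads, look beside it for a sense exon that splices into later exons but receives no splices from earlier ones. If it is there, treat the later exons as shared and blot for the long protein.

Then try a forward primer in an exon before the promoter, with a reverse primer in an exon after it that the short isoform lacks. This excludes the internal RNA by design, but needs validating. Compare skeletal muscle, which makes the long protein, with normal heart, which has the internal RNA without it.

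**Decision.** Do not report an exercise effect on the long isoform from the distal pair alone.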